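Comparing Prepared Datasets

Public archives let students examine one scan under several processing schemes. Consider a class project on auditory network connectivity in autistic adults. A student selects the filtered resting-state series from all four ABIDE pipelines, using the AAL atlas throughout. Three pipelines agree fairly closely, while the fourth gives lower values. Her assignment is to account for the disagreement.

Verify the processing before consulting the documentation, because labels can be wrong. In this release, NIAK's "filtered" series equal its unfiltered ones, and only the other three pipelines are band-passed.

For every pipeline and subject, subtract the two variants. All zeros indicate an ineffective option. Then examine spectra, where real filtering strongly suppresses power above 0.1 Hz. Finally, recompute within-subject gaps in z = arctanh(r) using unfiltered data throughout, and report how much survives. Expect a large gap to shrink only modestly. Other steps need individual tests, and other releases need fresh checks.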